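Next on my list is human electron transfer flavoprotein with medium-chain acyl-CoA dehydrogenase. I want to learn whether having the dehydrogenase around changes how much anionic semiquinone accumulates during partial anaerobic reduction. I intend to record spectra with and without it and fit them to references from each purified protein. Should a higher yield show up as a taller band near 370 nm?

I can't count on that. In Acidaminococcus fermentans, Bcd increases EtfAB's radical yield on NADH reduction while 377 nm hardly changes, probably in part because bound radical absorbs less. Whether my human proteins behave similarly needs checking, since my references could undercount the radical. I'll prepare semiquinone with dithionite, mix it with dehydrogenase at working concentrations, and compare against the two separate spectra added together. Agreement in every relevant redox state lets me keep my fit. A mismatch or a surprisingly flat trace means I'll measure both yields by calibrated electron paramagnetic resonance.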